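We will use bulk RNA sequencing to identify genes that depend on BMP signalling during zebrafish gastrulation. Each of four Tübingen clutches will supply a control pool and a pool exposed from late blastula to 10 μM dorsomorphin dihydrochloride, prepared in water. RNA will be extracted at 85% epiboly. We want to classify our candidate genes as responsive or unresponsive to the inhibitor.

**Eligible samples.** The analysis will use only pools dechorionated before dosing, with one removal procedure for both arms and a matching volume of water for controls. This regimen produces moderate dorsalization once chorions are off. The response is much smaller with them on, although that loss is less firmly established. Sequencing intact embryos would thus risk listing real BMP targets as unresponsive, and extra reads would not repair a weak treatment.

**Treatment confirmation.** Siblings from every dish will be fixed at harvest for in situ hybridization. Treated siblings must show strong aldh1a2 staining extending towards the ventral midline and no ventral cyp26a1. We will score that ventral domain directly, because whole-embryo cyp26a1 counts also include the margin and anterior neurectoderm.

**Model.** Counts will be fitted with terms for clutch and treatment, and fold changes will be reported with confidence intervals.

**Weak responses.** If a pool is inadvertently dosed intact and changes little, it will not count as evidence of BMP independence. We will replace that pair of pools with dechorionated embryos, keeping the concentration at 10 μM.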